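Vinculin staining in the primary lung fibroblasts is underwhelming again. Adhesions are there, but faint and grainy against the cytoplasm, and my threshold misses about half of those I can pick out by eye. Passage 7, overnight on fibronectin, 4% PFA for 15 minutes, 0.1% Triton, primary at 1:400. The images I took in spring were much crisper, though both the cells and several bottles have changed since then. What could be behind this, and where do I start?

My first suspect is a tired or changed antibody, primary or secondary, since faint and grainy usually means weak specific signal. Next is cytoplasmic vinculin masking the adhesions, then old PFA, and finally the cells, as primary fibroblasts can drift by passage 7.

Start with one batch of sister coverslips and freshly prepared PFA. Stain one as usual, one with a fresh primary aliquot at 1:100 to 1:200 overnight at 4 °C, one with fresh secondary, and one without primary. On a fifth, wash out the soluble pool by fixing for 1 to 2 minutes in warm PFA containing 0.2% Triton, then 15 minutes in PFA alone. This often gives the biggest gain in contrast. Add phalloidin throughout, and image at your spring settings.

Whichever change restores the picture is your fix, and if the usual stain recovers, it was the PFA. If all stay poor, co-stain for paxillin. Crisp paxillin means you need a different vinculin antibody, such as clone hVIN-1. Small adhesions in both channels with weak stress fibres call for fresh fibronectin at 10 µg/mL, a mycoplasma test and a passage 3 or 4 vial.

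Rolling-ball background subtraction and a local threshold will recover some missed adhesions, but sort out the staining first, and don't pool measurements across protocols.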